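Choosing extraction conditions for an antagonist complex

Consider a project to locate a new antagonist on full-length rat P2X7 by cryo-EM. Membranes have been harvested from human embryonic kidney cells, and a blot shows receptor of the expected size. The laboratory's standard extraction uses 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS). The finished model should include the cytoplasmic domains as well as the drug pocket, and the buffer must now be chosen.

Use the standard extraction. CHS needs raising to about 17 mM when the receptor is human P2X7, whose cytoplasmic density can fade at lower sterol levels even though the rest reconstructs well. This construct encodes the rat protein, which gives complete maps without the increase, and expression in human cells does not change that. Solubilize in 40 mM DDM with 8 mM CHS for 90 minutes at 4 °C, clarify by ultracentrifugation, and continue through affinity purification and size exclusion before preparing grids with the antagonist.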